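Small amounts of MRS bacterial broth can harm bronchial cells, although bile duct cells tolerate much more. Anyone carrying a dose between those lines could blame bacterial products for what plain broth does.

I also read that fly smell neurons, silenced with a genetically encoded toxin, can suffer axon damage that passes for a consequence of inactivity. Young adults are especially vulnerable. In both cases tolerance depends on the recipient, and exceeding it counterfeits a finding.

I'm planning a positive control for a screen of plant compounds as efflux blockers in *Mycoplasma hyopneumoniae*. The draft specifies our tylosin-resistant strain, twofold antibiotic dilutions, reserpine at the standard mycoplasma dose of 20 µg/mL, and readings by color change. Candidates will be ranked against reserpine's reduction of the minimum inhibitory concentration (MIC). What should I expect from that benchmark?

My borrowed exposure is reserpine, and my possibly delicate recipient is the bacterium whose growth turns the indicator. Impaired growth would add to any real pump blockade. I'd expect a lower MIC, perhaps exaggerated, against which good candidates could look feeble.

This species is indeed sensitive: 20 µg/mL inhibits it outright, and I can't assume 10 is safe. I'll rewrite the control at 5 µg/mL, where the few characterized strains grow normally and some MICs still drop several hundredfold. Before ranking anything, I'll grow our strain with that dose or solvent alone, plate on drug-free agar every 24 hours for four days, and require matching counts.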